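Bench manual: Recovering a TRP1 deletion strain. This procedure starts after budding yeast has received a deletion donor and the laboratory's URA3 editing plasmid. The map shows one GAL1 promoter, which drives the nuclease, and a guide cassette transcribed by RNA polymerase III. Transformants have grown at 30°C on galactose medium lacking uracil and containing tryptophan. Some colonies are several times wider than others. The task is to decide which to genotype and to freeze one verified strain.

1. Take well-isolated colonies without regard to size, because this plasmid has a single GAL1 promoter. Size matters when the nuclease and guide each have their own GAL1 copy. Those copies can recombine, which tends to give large colonies with little editing, and small colonies are then preferred. Here there is no second copy to recombine with. Single-copy plasmids also give uneven colonies, so the look of the plate is no reason to change routine practice.

2. Number eight to twelve picks and restreak them. Restreaking separates mixed cells and leaves you a living stock that matches each test. If the original colonies touch, streak for single colonies before going further.

3. Amplify the TRP1 locus with primers that bind outside the donor arms. This placement ensures that the product comes from the chromosome and cannot come from leftover donor. Include the parent to show the unedited band, and a reaction without template to reveal contamination.

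4. Sequence only those candidates that give a clean deletion band. A sample showing both bands may be a mixture, and a band of the right length does not establish that the junction is correct.

5. Use the edited fraction, p, to plan any further screening. Testing n = ln(0.05)/ln(1 − p) colonies, rounded up, gives a 95% chance of at least one positive. If p is 0.5, for instance, test five. If nothing was positive, the formula gives no answer, so check the guide and donor before picking more.

6. Grow a confirmed clone without selection and identify an isolate that has lost the plasmid. This removes the burden of nuclease expression from later experiments.

7. Compare that isolate with the parent on fully supplemented medium before freezing it. Slow growth that outlasts the plasmid may indicate a petite mutation or an effect of the deletion itself.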